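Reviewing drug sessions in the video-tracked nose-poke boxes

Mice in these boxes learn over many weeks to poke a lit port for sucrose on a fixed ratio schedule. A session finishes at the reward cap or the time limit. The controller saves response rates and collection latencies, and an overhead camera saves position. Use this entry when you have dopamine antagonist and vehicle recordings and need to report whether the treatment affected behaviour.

These recordings arise from two kinds of behaviour. The controller captures actions that are prompted by cues and have been repeated thousands of times. The camera also captures unprompted movement between those actions. Weak dopamine blockade can reduce the second kind while sparing the first, so a normal controller report can come from a mouse that is moving considerably less.

1. Write one prediction for the task and another for free movement. At marginal exposure, expect movement to decline even if responding holds. Put collection latency with the task measures, because collecting sucrose is also trained.

2. Divide distance travelled by session duration. Mice reach the cap at different times, and a longer session can disguise a lower rate of movement.

3. Calculate this separately for the port area, the far end and the reward area. Pooling them mixes work with exploration.

4. Compare each mouse with its own vehicle sessions, run alongside that drug. Baselines can drift between experiments by as much as the effect you are seeking.

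5. If movement drops while responding holds, report the treatment as active. If you need an effect on the task, try a longer interval after injection before increasing the dose, since exposure may still be building.

6. Read any change in responding against the zones. A change limited to the port area suggests altered engagement. Reductions throughout the box suggest motor suppression, so motivation alone cannot be assumed to explain them.

7. Repeat with another antagonist of the same receptor and fresh vehicle sessions. Agreement makes a peculiarity of one compound less likely, although reduced movement does not itself prove a central action.

Support for this ordering is narrow and comes from male mice on touchscreens. Verify it in these boxes, and again whenever you shorten training, make the response more effortful or change drug class.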